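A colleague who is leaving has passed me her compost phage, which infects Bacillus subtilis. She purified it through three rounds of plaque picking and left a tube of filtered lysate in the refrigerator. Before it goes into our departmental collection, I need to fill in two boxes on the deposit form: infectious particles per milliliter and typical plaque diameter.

Both answers depend on my overlay, so I'll begin with 0.3% plain agar. The customary 0.5–0.75% could leave my titer severalfold short. Agarose is purer, yet at the same low strength it can lose plaques and shrink the rest to half their width or less.

I don't know that this phage behaves that way, so I'll plate identical dilutions in 0.2%, 0.3% and 0.5% agar, with replicates and everything else unchanged. I'll accept 0.3% only if going softer brings no further rise in count, and I'll write the recipe on the form.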